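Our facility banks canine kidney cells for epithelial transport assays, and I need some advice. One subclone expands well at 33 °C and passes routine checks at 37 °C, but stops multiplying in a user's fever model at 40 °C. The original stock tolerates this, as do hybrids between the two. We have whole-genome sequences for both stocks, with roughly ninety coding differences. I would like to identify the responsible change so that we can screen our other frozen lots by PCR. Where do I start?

Allow for the possibility that the subclone has lost a gene altogether. The customary search looks for an unstable version of an essential protein and discards nulls. However, heat can also make a normally optional protein necessary, and cells lacking it could pass your routine checks. Essentiality scores measured at 37 °C would steer you away from that gene.

1. Grow both stocks for about a day at 33 and 40 °C, then stain DNA, tubulin and actin. Decide which stage goes wrong.
2. List homozygous or hemizygous variants found only in the subclone. Include nonsense, frameshift and canonical splice changes at any position, together with missense changes and in-frame indels.
3. Sort genes by their relevance to the defect, using human or mouse orthologs where dog annotation is sparse. Include adjacent processes. This shortens the list without assuming a mechanism, although it helps less if the cells simply stop with no distinctive appearance.
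4. Assemble cDNAs from two groups: essential genes with conserved substitutions, and genes with truncating or damaging changes whatever their essentiality. Test good matches from both first, then divide the remaining capacity between them.
5. Raise any gene also altered in an independently arising sensitive clone. Keep genes with paralogs, which may not compensate, and keep missense candidates even if their proteins look normal in routine assays.
6. Require that wild-type cDNA restores growth and morphology at 40 °C and that mutant cDNA does not. Check whether the subclone makes the protein at 33 °C.
7. Disrupt the gene in the original stock, isolate clones at 33 °C, and compare them at 33, 37 and 40 °C. Heat sensitivity reversed by re-expression demonstrates a temperature-dependent requirement.

The mammalian evidence for such nulls is narrow and gives neither their frequency nor a threshold for dog cells. Let your own rescue and knockout results decide which variant the PCR should detect.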